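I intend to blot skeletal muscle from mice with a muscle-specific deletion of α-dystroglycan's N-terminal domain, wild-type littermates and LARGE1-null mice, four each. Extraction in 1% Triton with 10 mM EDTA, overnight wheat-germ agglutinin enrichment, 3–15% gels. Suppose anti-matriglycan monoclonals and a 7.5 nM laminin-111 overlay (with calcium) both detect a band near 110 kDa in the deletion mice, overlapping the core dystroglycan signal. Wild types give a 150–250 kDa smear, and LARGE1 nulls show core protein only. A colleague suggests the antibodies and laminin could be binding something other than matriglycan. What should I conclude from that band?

Your colleague's alternative needs something that binds both the antibodies and laminin, comigrates with dystroglycan and disappears without LARGE1. The nulls contain core protein and other lectin-enriched glycoproteins yet give no signal, so cross-reaction is unlikely. Laminin at 7.5 nM is around its nanomolar affinity for matriglycan and well below the concentrations weak interactions need. The extraction EDTA is removed long before the calcium-containing overlay.

Could the band be real matriglycan from undeleted tissue? Nerve dystroglycan runs near 120 kDa, but nerve is a tiny share of muscle and should give the same band in comparably loaded wild types. Fibres escaping deletion would give 150–250 kDa.

The sizes also fit. Core α-dystroglycan runs at very roughly 70–100 kDa, and each matriglycan repeat adds about 0.3 kDa. A handful of repeats can bind these probes, so short chains could give a clear signal while overlapping the core band.

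I would conclude that muscle lacking the N-terminal domain still makes laminin-binding matriglycan on dystroglycan, most likely as much shorter chains. The domain is needed for full extension, but some synthesis proceeds without it. Gel mobility won't give you an exact chain length.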